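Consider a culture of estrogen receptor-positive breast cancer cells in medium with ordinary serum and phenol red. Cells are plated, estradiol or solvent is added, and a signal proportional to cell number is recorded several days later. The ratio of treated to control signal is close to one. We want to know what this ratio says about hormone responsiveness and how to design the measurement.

The crucial feature is that nothing was ever removed from the well. Let N cells each secrete response-blunting factors at rate s into volume V. Ignoring decay, their concentration is

C(t) = C(0) + (s/V)∫N dt.

As C rises, estradiol adds less to growth, so the ratio can stay near one without receptor saturation. Serum estradiol, roughly 7 pM, is a less likely explanation.

Hormone dose does not appear in this expression, so dosing again cannot clear C. Topping up merely dilutes it while secretion continues. Lowering N slows accumulation, but only complete replacement resets C to nearly zero and restarts the integral.

The procedure follows. Seed near 10,000 cells/mL, allow overnight attachment, and exchange all medium for fresh medium containing 1 nM estradiol or solvent. Repeat every 24 hours in both arms. Compute (treated − blank)/(vehicle − blank) with equally exchanged controls, since removal also slows baseline growth.

This model is a sketch, with unidentified factors and limited evidence. Test it by adding one-fifth volume of filtered three-day conditioned medium at each exchange, which should shrink the ratio.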